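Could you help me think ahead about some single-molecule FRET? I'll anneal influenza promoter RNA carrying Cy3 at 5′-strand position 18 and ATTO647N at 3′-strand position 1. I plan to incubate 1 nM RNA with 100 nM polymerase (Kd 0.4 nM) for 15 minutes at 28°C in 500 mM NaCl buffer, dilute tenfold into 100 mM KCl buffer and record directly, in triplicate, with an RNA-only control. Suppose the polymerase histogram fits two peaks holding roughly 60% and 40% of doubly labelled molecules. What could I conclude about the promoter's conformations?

The first thing I'd check is whether the smaller peak could be free RNA, since you record without separating it from the complex. After dilution you have 0.1 nM RNA and 10 nM polymerase. With a Kd of 0.4 nM, the equilibrium bound fraction is about 10/10.4, or 96%. Leaving 40% free would require only about 0.6 nM available polymerase, meaning that affinity or active concentration was roughly fifteenfold worse than stated. Even if only half your protein were active, about 93% of the RNA would be bound. The high salt could weaken binding during incubation, but you have tenfold more polymerase at that stage, and moving to lower salt should favour binding. Free RNA is therefore an unlikely source of either major peak, and your RNA-only control shows where it would fall.

I'd also consider the dyes. Nearby protein can brighten Cy3, and ATTO647N can stick to hydrophobic surfaces, so either could shift the apparent efficiency. To create two well-separated peaks, though, a dye would need two long-lived environments with substantially different brightness or orientation. That is less likely than movement of the labelled 3′ end, which is flexible and can occupy different sites on this polymerase. Selecting doubly labelled molecules already removes the donor-only population. I'd treat dye effects mainly as a limit on converting FRET into exact distances.

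You could reasonably conclude that the polymerase-bound promoter adopts at least two conformations, populated at roughly 60% and 40% under these conditions, with the 3′ terminus at different distances from position 18 of the 5′ strand. Any exchange between them must be slow enough to escape averaging within your observation window. A 3′ end resting on the protein surface in one state and entering the active site in the other would fit, although that assignment would need further labelling positions or structural comparison.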